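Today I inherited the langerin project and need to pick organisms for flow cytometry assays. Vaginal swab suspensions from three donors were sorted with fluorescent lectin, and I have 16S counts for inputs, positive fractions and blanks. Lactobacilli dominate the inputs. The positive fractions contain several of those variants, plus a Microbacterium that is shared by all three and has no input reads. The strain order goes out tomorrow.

I am tempted to delete Microbacterium as environmental, but that guess concerns its source, and my question is binding. The sort could have concentrated either a rare resident or a stray cell that langerin recognises. I cannot score it without inventing an input value, so it goes on a separate list. Unless the blanks show comparable levels, I will order the matching species alongside the best-scoring lactobacilli. Pure-culture staining that drops with both 20 µg/mL mannan and, separately, 10 mM EGTA will count as specific. Whether it lives in these donors will remain unproven.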